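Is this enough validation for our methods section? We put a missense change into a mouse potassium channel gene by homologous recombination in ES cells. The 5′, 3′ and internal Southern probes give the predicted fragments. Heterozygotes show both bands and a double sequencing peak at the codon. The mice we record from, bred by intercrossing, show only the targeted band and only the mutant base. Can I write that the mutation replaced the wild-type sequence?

Best answer: Yes, you can, and your recording animals are the reason.

I would hesitate if all your evidence came from heterozygotes. Targeting can create a tandem duplication that reaches beyond the diagnostic restriction sites and leaves a normal copy beside the engineered one. A heterozygote hides this, because its untargeted chromosome supplies a normal band and base anyway. In that position you would need to measure copy number, or examine the allele in a homozygote or opposite a distinguishable null.

You have already examined homozygotes. Any normal copy retained on the targeted chromosome would still give a wild-type band and a mixed peak in those mice. They show neither, so a retained normal copy is excluded. This claim needs no digital PCR, extra cross or genome sequencing.

Write it up in the usual way: "Targeting was confirmed by Southern blotting with 5′, 3′ and internal probes and by sequencing. Homozygotes lacked the wild-type fragment and base." List your enzymes and probes, include a homozygote lane in the figure, and carry on recording.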